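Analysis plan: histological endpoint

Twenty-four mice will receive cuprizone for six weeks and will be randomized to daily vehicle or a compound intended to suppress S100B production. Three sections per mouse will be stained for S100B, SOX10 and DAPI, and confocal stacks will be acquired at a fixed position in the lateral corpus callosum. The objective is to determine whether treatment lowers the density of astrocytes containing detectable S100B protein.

Choice of marker. S100B counts become misleading when they stand in for all astrocytes in a region where many lack the protein, as happens in the lateral corpus callosum. A study of overall astrocyte number at this site would need a marker selected for its coverage. Our objective concerns the S100B-containing cells themselves, so negative astrocytes are correctly left out. The standard S100B count will be used without adjustment.

Scoring. Nuclei will be segmented in three dimensions from DAPI and counted when positive for S100B and negative for SOX10, which excludes oligodendroglia. Staining batches will be balanced between arms, with identical acquisition settings and thresholds fixed before unblinding. An observer unaware of allocation will verify a sample of stacks from each arm.

Comparison. Each mouse will contribute one density, calculated as its summed count divided by its summed sampled volume. The arms will be compared by Welch's t-test, and the mean difference will be given with a 95% confidence interval.

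Reporting. Any reduction will be described as a lower density of S100B-positive astrocytes, with no inference about astrocyte loss.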